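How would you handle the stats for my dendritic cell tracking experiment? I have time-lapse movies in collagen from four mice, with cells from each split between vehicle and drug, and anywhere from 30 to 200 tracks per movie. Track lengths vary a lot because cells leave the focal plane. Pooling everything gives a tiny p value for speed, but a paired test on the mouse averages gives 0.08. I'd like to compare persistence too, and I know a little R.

Use the paired test, because your n is four mice and pooling treats related cells as independent. Report the effect size, 95% confidence interval and p = 0.08 as inconclusive, and plot the paired means over the individual tracks.

With lmerTest, the alternative is lmer(log(speed) ~ treatment + (1|mouse) + (1|mouse:treatment), data = tracks), though expect a similar answer. More power mainly takes more mice, with the number fixed beforehand.

For persistence, avoid whole-track straightness, which depends on duration. Use celltrackR to calculate straightness over fixed windows, say 10 minutes, or directional autocorrelation at a fixed lag. Average per track, then per mouse and condition, and run the same paired test.

Compare track durations between treatments and try a couple of minimum lengths, since fast cells leave focus sooner and filtering can bias both measures.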